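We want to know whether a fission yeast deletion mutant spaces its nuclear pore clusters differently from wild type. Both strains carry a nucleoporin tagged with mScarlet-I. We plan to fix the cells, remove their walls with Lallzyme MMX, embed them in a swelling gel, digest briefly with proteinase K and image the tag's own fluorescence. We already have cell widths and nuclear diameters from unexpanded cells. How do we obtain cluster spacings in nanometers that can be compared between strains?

A true spacing is the imaged spacing divided by the local expansion factor. That factor matches the gel's only if the fixed protein network has been cut enough to swell freely. If a nucleus expands 2.5-fold and you divide by five, every spacing comes out halved.

Cutting also destroys the tag, so proteinase K must be minimal. However, Lallzyme carries a weak protease, and total proteolysis includes both digestions. When that total barely suffices, inhibiting Lallzyme's share with PMSF leaves cells small or distorted. It follows that you should keep this activity and save fluorescence elsewhere.

1. Fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate, pH 5.8, with 1.2 M sorbitol.
2. Digest 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C, confirming the dose for your lot. Add no inhibitor. Omit detergent, which costs signal and may expose the tag to the protease.
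3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in it with 0.1 mg/ml Acryloyl-X, and wash.
4. Polymerize with 0.05% fresh glutathione to scavenge radicals.
5. Measure proteinase K activity by tyrosine release from casein, using Folin reagent at 660 nm and tyrosine standards. The nominal dose needed is 3 U/ml divided by the active fraction.
6. Digest for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water.
7. Confirm that cell width and nuclear diameter both grow about fivefold, then divide spacings by each strain's measured nuclear factor.

Lallzyme's contribution is inferred from limited, qualitative evidence, which you can check by treating a spare aliquot with PMSF during wall digestion. Compare the strains only once both expand uniformly.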